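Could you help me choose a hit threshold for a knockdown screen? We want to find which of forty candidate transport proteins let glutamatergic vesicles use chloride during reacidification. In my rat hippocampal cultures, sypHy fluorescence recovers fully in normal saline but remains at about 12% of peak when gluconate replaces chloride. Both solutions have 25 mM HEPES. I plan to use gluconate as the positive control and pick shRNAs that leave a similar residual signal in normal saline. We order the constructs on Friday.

Screens usually look for hits that resemble the positive control, but your control's plateau may depend on its recipe. Chloride removal makes final vesicle pH sensitive to trapped buffer, even with HEPES matched. A relevant knockdown could slow acidification, still reach baseline, and be discarded.

Validate the readout first. Cross three anions (chloride, gluconate and methanesulfonate) with two HEPES concentrations (5 and 25 mM), switching just before imaging and separating GABAergic boutons by luminal VGAT labelling. Normalise to the rise at stimulus end and fit exponentials with free plateaus. In each condition, also apply pH 5.25 MES saline immediately after the train and fit the protected decay, sampled near 5 Hz. Determine background and exchange speed without stimulation.

I expect methanesulfonate or 5 mM HEPES to remove the plateau while acidification remains slow, although the evidence is slim enough that you need this pilot. If so, screen on the quench time constant, setting the threshold from the scatter of non-targeting controls, which should lie near 5 seconds at room temperature. If the plateau survives everything, examine retrieval and free calcium before treating it as a chloride requirement.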